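This method is for delivering purified protein into yeast with Xfect, a cell-penetrating peptide reagent. Removing the cell wall first is unnecessary in *Saccharomyces cerevisiae* and *Candida utilis*. Intact cells and spheroplasts acquire similar total β-galactosidase activity, counting both internal and surface-bound enzyme. Buffer and growth phase do matter: in *C. utilis*, the standard PBS procedure gives less than half the total activity of early-log cells in salt-free MES.

In both yeasts, Xfect carries even this large tetramer through the intact wall, by an unknown route. In *C. utilis*, MES raises the signal because cells acquire more protein, and the benefit extends to antibody and GFP.

For *C. utilis*, grow cells in YPD, harvest below an OD600 of 1, and suspend them in 10 mM MES, pH 6.0, without salt. One workable setup uses 4 × 10⁷ cells per mL and 4 µg of β-galactosidase, 5 µg of antibody or 46 µg of GFP per reaction. Premix the protein with Xfect for 30 minutes at room temperature, following the manufacturer's instructions for reagent dose and volume. Expose the cells for 30–120 minutes at 20–37°C, then wash with PBS.

Some cargo stays on the surface after washing. To measure internal enzyme, treat cells with 1% trypsin in PBS for 5 minutes at 37°C, then wash and lyse them. For live imaging, inactivate surface β-galactosidase in 50 mM citrate, pH 4.0, and return the cells immediately to PBS. Include a control with protein but no Xfect. Neither treatment distinguishes cytosolic cargo from cargo in endosomes or vacuoles, so confirm that your protein acts in its target compartment.

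The similarity to spheroplasts holds for Xfect with β-galactosidase in *S. cerevisiae* S288c and *C. utilis* NBRC0988, with weaker delivery in the former. The buffer and growth-phase gains apply to *C. utilis*. For other yeasts, start with intact early-log cells and compare MES with PBS.

Wall removal is worth considering only if it clearly improves internal delivery. That remains possible, since wall-bound enzyme could inflate the total in intact cells. If delivery is too low with your strain, cargo or carrier, transfect intact cells and spheroplasts in the same osmotically supported buffer and compare equal cell numbers after trypsin. By default, leave the wall on and use early-log cells in salt-free MES.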